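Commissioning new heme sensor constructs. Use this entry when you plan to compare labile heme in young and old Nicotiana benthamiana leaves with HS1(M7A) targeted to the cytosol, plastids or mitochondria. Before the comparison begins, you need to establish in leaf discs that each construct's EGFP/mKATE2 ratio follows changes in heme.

1. Incubate discs in 1 mM 5-aminolevulinic acid (20 mM Tris, pH 7.4) for 24 hours in darkness. This precursor raises heme, lowering the ratio.
2. Give others 250 µM gabaculine in PBS for 24 hours. Heme falls, raising the ratio.
3. Test 0.5 mM hemin alongside, because laboratories' results vary. Without surfactant it leaves even working cytosolic sensors unresponsive, so require reproducibly lower ratios than in vehicle-treated and briefly dipped discs.
4. Skip nuclei, which barely respond.
5. Accept constructs that shift against buffer controls in steps 1 and 2.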